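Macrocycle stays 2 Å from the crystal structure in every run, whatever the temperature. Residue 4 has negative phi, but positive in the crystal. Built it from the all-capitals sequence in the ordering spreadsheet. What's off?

Residue 4 is probably a D-residue that you built as L. Lowercase often marks D, so an all-capitals spreadsheet would lose it. D-residues favour positive phi, and heating won't change chirality.

Compare the alpha-carbon chirality in your model with the crystal, for every residue. If it differs, rebuild from the crystal coordinates or invert that centre, then minimise, recheck and rerun. With ff19SB or CHARMM, make sure it gets the D backbone CMAP. Tell whoever ordered the peptide too, since they may have bought the wrong epimer.

If residue 4 is glycine or the chirality matches, look for a missing N-methyl or a cis/trans mismatch beside it. Failing that, start from the crystal conformation. If it drifts away, suspect crystal packing or the force field.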